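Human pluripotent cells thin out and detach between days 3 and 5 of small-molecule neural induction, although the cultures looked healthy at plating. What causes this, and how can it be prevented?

The commonest cause is starting too sparse. Dual SMAD inhibition normally kills some cells around days 3 to 5, and a thin culture can't absorb the loss. In order of likelihood, I'd address these:

1. Density is too low. Plate about 200,000 to 300,000 cells per cm² with 10 µM Y-27632 overnight, and induce only at 90 to 100% confluence.
2. The medium is exhausted. Dense cultures acidify it quickly, so feed daily with 3 to 4 ml per well of a six-well plate, adding warm medium gently down the wall.
3. The coating is failing. Use fresh Matrigel or Geltrex, handled cold and never allowed to dry. If sheets still lift, try laminin-521 at 5 to 10 µg/ml. Vitronectin often holds less well through induction.
4. The inhibitors are too harsh. Check the dilutions against the usual 10 µM SB431542 and 100 nM LDN193189, use fresh aliquots, and keep DMSO at about 0.2% or less. If you use dorsomorphin, replace it with LDN193189, which is generally less toxic.
5. The medium change is too abrupt. Blend into induction medium over two days, and include B27 if you use N2 alone.

The way the cells go is your quickest clue. Single cells dying in the sparsest areas point to density, yellow medium points to feeding, and living sheets rolling up from the edge point to the coating. Even death across a dense, well-fed culture suggests the inhibitors or medium.

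For the next run, compare three densities on two coatings, with one extra well lacking inhibitors. If a sheet starts peeling, you can often save it by replating clumps densely on fresh matrix with Y-27632. Should every condition fail, test for mycoplasma and thaw an earlier vial, or induce as floating aggregates and plate around day 7, which avoids the need for attachment during the vulnerable period.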